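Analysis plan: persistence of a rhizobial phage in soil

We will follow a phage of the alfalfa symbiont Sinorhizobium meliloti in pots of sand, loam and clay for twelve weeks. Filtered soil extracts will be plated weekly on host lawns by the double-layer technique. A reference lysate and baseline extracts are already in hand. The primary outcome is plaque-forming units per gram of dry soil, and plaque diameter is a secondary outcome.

The provisional overlay will be 0.3% bacteriological agar (3 g per liter of broth) above a 1.5% agar base. A conventional overlay of 0.5–0.75% could make the phage appear several times scarcer than it is. Agarose will not be substituted, because at a matching low percentage it can lower recovery and leave plaques half as wide or smaller. Its stronger gel probably hinders phage movement, although that explanation is an inference.

These expectations rest on limited evidence, so we will verify them before weekly sampling begins.

1. A single dilution series will be plated in duplicate in 0.2%, 0.3% and 0.5% agar, in each of three independent runs. Host density, incubation and overlay volume will be identical throughout. We will pour 10 mL per plate, as thinner layers may respond differently.
2. Plates will rest on a level surface for 30 minutes at about 20 °C, with extra time for 0.2%. Any that might slip will be incubated with the lid uppermost.
3. Isolated plaques will be measured from photographs that include a ruler. Titer will equal the plaque count divided by the product of milliliters plated and dilution.
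4. Log10 titer will be plotted against agar concentration to locate the range in which softer gel no longer yields more plaques. This plateau is the main acceptance criterion.
5. From that range, we will select the softest overlay that solidifies dependably and leaves plaques distinct. We expect to use 0.3%, reserving 0.2%, with fewer plaques per plate, for the case where plaques remain too small to measure.

The selected recipe will then be fixed for all soils and dates, since a change could masquerade as a shift in abundance or plaque size. Results will be described as the best recovery under our conditions, with no claim that every infectious particle was detected.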